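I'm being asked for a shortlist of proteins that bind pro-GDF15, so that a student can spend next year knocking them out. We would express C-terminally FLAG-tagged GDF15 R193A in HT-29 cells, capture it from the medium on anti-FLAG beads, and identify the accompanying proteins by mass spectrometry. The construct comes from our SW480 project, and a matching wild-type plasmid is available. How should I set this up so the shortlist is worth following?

Everything rests on what the bait is. The beads will capture any mature GDF15 carrying the tag, so its partners could end up on my precursor list.

I can't borrow confidence from SW480. R193A moves secreted protein toward precursor there, and in HCT116 and LoVo, yet a mature-sized band persists in Caco-2. That doesn't predict HT-29 either way, so for now I'll assume a mixture is possible.

Before any pull-down, I'll transfect HT-29 with the two tagged plasmids in parallel and put their conditioned media on the same reducing blot. Anti-FLAG will show only construct-derived protein. Cell extracts would be misleading, because in those other lines even wild type stays almost entirely precursor inside the cell.

Should the mutant share the wild type's mature-sized band, it is incompletely blocked. My first try then would be a motif search across the complete precursor, including its mature part, for arginine pairs with two residues between them. Those would just be candidates.

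With negligible mature bait, I'll proceed. Otherwise I'll tell the student these hits can't be assigned to the precursor alone.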